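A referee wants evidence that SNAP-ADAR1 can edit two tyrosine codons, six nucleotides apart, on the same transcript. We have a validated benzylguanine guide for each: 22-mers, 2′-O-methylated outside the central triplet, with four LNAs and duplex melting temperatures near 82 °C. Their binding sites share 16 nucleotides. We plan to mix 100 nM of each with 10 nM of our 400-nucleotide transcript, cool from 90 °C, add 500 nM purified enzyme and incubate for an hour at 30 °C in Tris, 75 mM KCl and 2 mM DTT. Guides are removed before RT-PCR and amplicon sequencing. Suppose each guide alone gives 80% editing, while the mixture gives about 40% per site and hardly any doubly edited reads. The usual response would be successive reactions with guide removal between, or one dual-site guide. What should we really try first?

If the sites were edited independently at 40% each, we would expect about 16% doubly edited reads, so their near absence suggests that one event excludes the other. The guides share 16 nucleotides of target and cannot both pair fully with one transcript. With melting temperatures near 82 °C, whichever binds during cooling probably stays for the hour at 30 °C. Half the transcripts taking each guide, with 80% then edited, gives just the result described.

What else separates the mixture from the single-guide reactions? Total guide doubles to 200 nM, but 500 nM enzyme still exceeds it, and a shortage would not make the edits mutually exclusive. Both guides are antisense to the same region, so they should not pair appreciably with each other. Buffer and readout are unchanged, and guides are removed before RT-PCR, so neither explains the missing class of reads.

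Could we rescue the mixture cheaply? A longer incubation relies on guide exchange, of which we see little sign. Reheating with fresh enzyme would reshuffle the guides, but about half the transcripts would get the same one again. A dual-site guide could work, but it needs new synthesis and validation, and the referee has asked only for both edits on one transcript.

Successive reactions use reagents we already trust. The second guide will meet something it did not see in validation, an inosine six nucleotides from its target, but one weakened pair outside the central triplet is unlikely to undo so stable a duplex. Leftover first guide could block it, although we already have a removal step, and reannealing with excess second guide should outcompete traces.

So we should try the successive reactions first, editing with one guide, removing it, then annealing the other and adding fresh enzyme. I am confident this will give a clear doubly edited population, approaching 64% of reads if both steps keep their 80% efficiency.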